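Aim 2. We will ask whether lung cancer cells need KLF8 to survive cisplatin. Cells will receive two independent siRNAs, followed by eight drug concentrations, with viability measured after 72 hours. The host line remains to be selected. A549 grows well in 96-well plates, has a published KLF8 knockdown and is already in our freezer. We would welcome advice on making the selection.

Review. The only link offered between gene and cells is that someone has reported silencing it there. Such reports can greatly overstate how much target exists, because relative qPCR sets even a trace to one and antibodies can bind other proteins. Removing something that is barely present probably produces nothing, or an off-target effect. Here, overlapping dose curves could persuade you to drop KLF8 without ever having tested it.

KLF8 mRNA is in fact nearly absent from untreated A549, at under half a part per million, so siRNA there is unlikely to be informative. Please make expression a condition for starting this aim. For each candidate line, collect control samples from several unrelated RNA-seq studies, divide KLF8 by the protein-coding total and multiply by a million. Set aside lines consistently below one, provided that TBP, a modestly expressed housekeeping gene, is well detected. Then test your own stocks by qPCR and a validated antibody, with and without cisplatin, since a stimulus can induce a silent gene. Commit to a line only when KLF8 is clearly present under the assay conditions.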